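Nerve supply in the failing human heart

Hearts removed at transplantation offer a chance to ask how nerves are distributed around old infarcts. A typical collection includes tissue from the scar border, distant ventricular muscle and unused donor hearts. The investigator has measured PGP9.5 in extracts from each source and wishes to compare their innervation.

An extract pools protein from every cell, and PGP9.5 (UCHL1) is not confined to cardiac nerves. Nerves stain intensely, but muscle far outweighs them. In mice, myocytes provide about three quarters of the healthy total and produce the increase after infarction, which extends into distant muscle. A band can therefore strengthen while nerves disappear, and even donor extracts give no dependable baseline.

The appropriate measurement is microscopic. Cut sections matched for region, depth and orientation, and label PGP9.5 together with troponin T and an independent nerve marker such as tyrosine hydroxylase. Threshold against myocyte staining in every group, retaining only fiber-shaped profiles outside muscle cells. Density is fiber area divided by myocardial area, averaged by region within each heart and expressed relative to the donor mean. Record myocyte size too, because enlarged cells spread fibers apart.

Human myocytes express PGP9.5 near infarcts, but their baseline share is unknown, and the mouse figure is provisional. Inspect the masks for stained muscle and confirm the pattern with the second nerve marker.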